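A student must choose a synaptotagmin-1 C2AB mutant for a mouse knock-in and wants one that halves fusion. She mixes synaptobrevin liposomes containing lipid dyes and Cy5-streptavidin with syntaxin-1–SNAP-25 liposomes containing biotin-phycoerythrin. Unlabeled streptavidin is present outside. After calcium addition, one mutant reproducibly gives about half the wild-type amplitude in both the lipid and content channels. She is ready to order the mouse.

**1. Do these data show that the mutant halves fusion?**

They do not. With C2AB, both signals can be strong when synaptobrevin liposomes carry the lipid dyes and Cy5-streptavidin, yet much weaker with the probes reversed. The mutation could alter whatever causes that imbalance. Replicates and leakage protection cannot detect this.

**2. What should she do before ordering?**

She should prepare a second pair, with the dyes and Cy5-streptavidin in the syntaxin-1–SNAP-25 liposomes and biotin-phycoerythrin in the synaptobrevin liposomes. After matching corresponding batches for lipid concentration, protein incorporation, size and spectra, she should test wild type and mutant in both orientations side by side, across independent preparations. Each protein needs both, because no general correction factor exists.

**3. How should the outcome guide her choice?**

If the orientations agree for each protein, she can calibrate the signals and compare extents. If they differ beyond preparation variability, she should report them separately and drop the claim of halved fusion. Averaging does not rescue it, and the weaker orientation is not necessarily the true one.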